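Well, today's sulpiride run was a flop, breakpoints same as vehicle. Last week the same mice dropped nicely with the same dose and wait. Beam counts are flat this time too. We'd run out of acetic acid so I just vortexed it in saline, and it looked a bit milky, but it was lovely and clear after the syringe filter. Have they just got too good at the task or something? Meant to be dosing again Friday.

You almost certainly filtered out the drug. Sulpiride free base barely dissolves in saline, so the milkiness was your dose, and it stayed in the filter. Unchanged beam counts fit that much better than overtraining.

For Friday, dissolve it in a little dilute acetic acid as before, or borrow some 0.1 M HCl (about 30 µl per mg, plus a little more if needed). Once it's clear, add most of the saline, bring it slowly to pH 6 to 7 with dilute NaOH and make up to volume. It must be clear before filtering, so add back a little acid if it clouds. Match the vehicle, and try a small batch beforehand.

Log today as a failed preparation and repeat the same dose and wait.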